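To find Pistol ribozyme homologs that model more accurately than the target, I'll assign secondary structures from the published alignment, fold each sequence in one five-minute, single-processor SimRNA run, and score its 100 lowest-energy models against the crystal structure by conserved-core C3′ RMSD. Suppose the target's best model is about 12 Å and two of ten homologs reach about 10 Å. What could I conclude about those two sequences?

Let's put the 2 Å gap beside what chance alone could give us. We're folding roughly 60 nucleotides with a pseudoknot, and five minutes on one processor buys perhaps a million Monte Carlo steps, give or take severalfold. A thorough search uses multiple replicas and runs, with roughly a hundred times that effort or more. Our restrained helices should form quickly, but rearranging their packing is slow, so we probably run out of time in whichever arrangement the seed first finds.

Do the 100 models rescue us? They will mostly be neighboring snapshots from one or two basins, so we have close to one independent attempt per sequence.

Now we can size the luck. For a 2 Å gain to stand out among ten candidates, the scatter between seeds would need to be well under 1 Å. For short runs ending this far from the crystal structure, 1 to 3 Å is a more plausible rough estimate. If all sequences were equally good, averaging 12 Å with a standard deviation of 2 Å, each would have about a one-in-six chance of reaching 10 Å. We would expect one or two winners out of ten, which is what we have. The target's own score is just as uncertain.

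We can conclude only that these two runs found somewhat closer models, which at 10 Å still miss the native core. The advantage could easily vanish with new seeds. To identify better-modeling sequences, we should run about twenty seeds for all eleven, roughly 18 processor-hours, compare the distributions of per-run best RMSD, and confirm any leaders with fresh, longer replica-exchange runs.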